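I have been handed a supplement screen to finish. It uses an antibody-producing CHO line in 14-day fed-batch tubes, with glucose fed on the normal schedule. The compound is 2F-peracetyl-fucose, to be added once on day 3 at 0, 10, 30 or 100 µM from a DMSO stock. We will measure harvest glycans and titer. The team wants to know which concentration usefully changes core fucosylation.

The usual design puts a bolus on top of full glucose, and its flaw is that it can make a sugar precursor look inactive. With L-fucose or galactose, I would replace a substantial fraction of the glucose at every feed before believing a null. Even that has a mixed record across labs, and ratio hasn't been disentangled from dose and timing, so I would check it against matched additions over full glucose.

But this compound is 2F-peracetyl-fucose. Despite the name, it is a fucosylation inhibitor. It enters cells passively and acts at micromolar levels, so it has no need to make up a share of the sugar supply. A bolus is appropriate, and I will leave the glucose feed alone.

I will dose on day 3 as planned, with equal DMSO in every tube, and follow growth and viability. At harvest I will subtract high-mannose from total afucosylated glycans, then compare with the vehicle control. I will recommend the lowest concentration that raises complex afucosylation enough at acceptable titer.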